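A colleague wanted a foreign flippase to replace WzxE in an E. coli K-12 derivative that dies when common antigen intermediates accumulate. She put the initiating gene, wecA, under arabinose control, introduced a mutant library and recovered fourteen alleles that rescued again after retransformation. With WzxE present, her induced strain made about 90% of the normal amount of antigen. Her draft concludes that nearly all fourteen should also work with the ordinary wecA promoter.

That conclusion needs its own experiment. The 10% gap was measured with efficient WzxE, so it does not tell her how much extra burden a weak variant will face. Her alleles may barely sustain life, and most could fail at native wecA expression. She should keep wecA under native control, supply inducible wzxE elsewhere, and install each allele at the wzxE locus with inducer present. Plating dilutions with and without inducer, then comparing colony counts and sizes, will show which ones transfer. Until then, she can claim rescue only in the selection strain.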